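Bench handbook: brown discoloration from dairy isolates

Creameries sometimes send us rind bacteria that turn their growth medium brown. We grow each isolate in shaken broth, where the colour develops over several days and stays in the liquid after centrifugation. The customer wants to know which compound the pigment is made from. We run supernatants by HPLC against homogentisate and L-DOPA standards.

1. Watch a pilot culture to learn when browning starts.
2. Collect supernatant at the first visible tint. Homogentisate can be almost gone half a day later, although the broth keeps darkening.
3. Bracket that moment at intervals of 12 h or less, because the timing is known mainly from one *Aeromonas* strain and needs checking in dairy isolates.
4. Add 100 µL of glacial acetic acid per mL, centrifuge and freeze at −20°C, since homogentisate oxidizes readily.
5. If brown broth tests negative, sample earlier before excluding homogentisate.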